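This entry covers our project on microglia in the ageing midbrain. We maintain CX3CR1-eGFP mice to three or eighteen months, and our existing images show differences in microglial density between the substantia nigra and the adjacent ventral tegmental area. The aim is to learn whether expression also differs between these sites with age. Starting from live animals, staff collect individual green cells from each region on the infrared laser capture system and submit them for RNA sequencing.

The first two steps matter most. Untreated frozen brain usually fluoresces poorly, and aldehydes reduce RNA recovery and quality. Sucrose without fixative keeps bright cells identifiable while sparing their RNA.

1. Perfuse 20 ml of phosphate-buffered saline (PBS) to clear blood, followed by 20 ml of 20% sucrose in PBS.
2. Submerge the unfixed brain in 30% sucrose in PBS overnight, preferably at 4 °C. This protection must precede freezing.
3. Freeze in −40 °C isopentane for rapid cooling. Use after one day to six months at −80 °C.
4. Section onto glass at −25 °C, cutting at 8 µm to limit overlapping cells. Hold slides at −80 °C for no more than two days.
5. Transfer directly to 70% ethanol for one minute, so that sections never thaw in air.
6. Remove water, which hinders capture, with one minute each in 95%, 100% and 100% ethanol, then two five-minute changes of xylene.
7. Vacuum-dry for at least one hour. Finish capture within three hours of removal, under controlled humidity, because sections reabsorb moisture.
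8. Locate cells at 20× and use a spot of about 7.5 µm to limit carryover. Reset power and pulses for each slide.
9. End each session by lysing the cells and freezing the lysate to protect the RNA.
10. Combine about 400 cells per sample for column extraction and ultra-low-input poly(A) libraries. There are no crosslinks to reverse.
11. Assess purity against whole tissue, normalizing to housekeeping genes. Microglial markers should rise, about tenfold in the case of cortex, while neuronal, astrocyte and oligodendrocyte markers fall. Immediate early genes should be low. Inspect macrophage and monocyte markers, since those cells also carry the reporter.
12. Validate important genes by in situ hybridization, because adjacent processes are lifted too.

The procedure was established in only one laboratory, so pilot each new region or reporter. Cells should be visible after full drying, and residual tissue should reach an RNA integrity number above 8. Reserve fixation or rapid immunolabelling for a failed pilot.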